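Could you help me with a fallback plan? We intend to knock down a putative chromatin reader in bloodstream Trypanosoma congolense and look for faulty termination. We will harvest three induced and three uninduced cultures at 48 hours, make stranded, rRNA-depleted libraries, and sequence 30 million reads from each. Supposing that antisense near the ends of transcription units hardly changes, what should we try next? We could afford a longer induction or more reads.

Before paying for either, consider that your measurement adds together several populations of molecules. When only a scarce population responds, the abundant ones hold the total nearly still, however precisely you measure it.

Worm biologists meet this when they follow a fluorescent neuropeptide into the scavenger cells that collect it. Stimulated neurons dim, yet the scavengers get no brighter, probably in part because other neurons supply them constantly.

Your steady supply would be antisense without a poly(A) tail, and your responsive source a small polyadenylated fraction. You could dismiss a real termination factor that way.

In bloodstream T. brucei, depleted libraries hold 10–100 times more baseline antisense than poly(A) libraries, and probably for that reason overlook the local peaks caused by losing the DNA modification base J. Poly(A) selection reveals those peaks, but largely misses the widespread increase that depletion finds after loss of histone H4v. For your species this is only a suspicion, so test it directly.

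Keep half of each RNA sample for a stranded oligo(dT)-selected library. Calculate induced over uninduced coverage separately for the two preparations, in reads per million mapped, and plot both against unit boundaries. If a local defect is being masked in this way, peaks should appear in the poly(A) ratios alone.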